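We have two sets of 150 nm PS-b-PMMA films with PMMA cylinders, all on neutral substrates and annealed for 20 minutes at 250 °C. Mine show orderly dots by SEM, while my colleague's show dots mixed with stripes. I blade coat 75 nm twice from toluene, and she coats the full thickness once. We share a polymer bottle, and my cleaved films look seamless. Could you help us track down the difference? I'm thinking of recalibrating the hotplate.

Test the coating history first. Your second pass can leave the first largely intact. Each layer then appears to develop domains before the interface disappears, which slows mixing and preserves the early orientation. Vertical cylinders can fuse across that interface, so a seamless edge does not rule this out.

1. Confirm that your thickness roughly doubles on the second pass.
2. Anneal one 75 nm coat by itself. This is the reference you are missing. If it orders vertically, expect your two layers to do so and join end to end.
3. Heat both kinds of 150 nm film side by side, which also controls for the hotplate. Remove pairs at roughly 5, 60, 300 and 1200 seconds and cool them quickly below the glass transition.
4. Infiltrate the PMMA with metal oxide, strip the polymer, and inspect cross-sections, since surface dots do not establish continuous cylinders.

If the difference appears early and remains, kinetic trapping is likely, and your protocol should specify the number of coats. Independent ordering of the layers would still be an interpretation, as it has not been measured directly.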